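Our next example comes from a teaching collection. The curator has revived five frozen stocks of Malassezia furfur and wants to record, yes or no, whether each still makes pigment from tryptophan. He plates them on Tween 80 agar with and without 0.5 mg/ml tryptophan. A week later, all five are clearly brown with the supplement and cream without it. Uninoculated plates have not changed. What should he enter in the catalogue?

He should enter yes for all five. This agar becomes a concern when a strain stays pale or when you rank strains, since it can understate what a capable producer makes. You would then turn to peptone-free mDixon and check pale strains on a second base. Here, though, every stock browned, so there is no negative result to doubt. The controls show that the colour required both yeast and tryptophan. He can record the medium, dose and incubation time, file the photographs and finish without pouring any more plates.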